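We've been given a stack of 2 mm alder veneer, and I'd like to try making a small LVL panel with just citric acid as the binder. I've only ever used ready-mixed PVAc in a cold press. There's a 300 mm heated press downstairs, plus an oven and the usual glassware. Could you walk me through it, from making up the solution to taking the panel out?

Dissolve 100 g of citric acid in 100 g of warm water, wearing goggles and gloves. Cut five 250 mm squares and sand lightly. Brush about 8.4 g of solution (134 g/m²) onto one face of four sheets, mark those faces, and leave the fifth bare. Each joint should pair coated with bare wood, because two coated faces can delaminate. This is a poplar recipe, so try alder offcuts first.

Dry the sheets at 60 °C to about 5% moisture, judged by weighing and oven-drying a coated offcut. Unlike PVAc, this binder goes in dry, since trapped steam causes blisters.

Stack coated faces up, bare sheet on top, with the grain parallel between sheets of baking parchment. With extraction running, press at 180 °C: 1.5 MPa (9.5 tonnes force) for 5 minutes, 3 MPa (19 tonnes) for 10, then 1.5 and 0.5 MPa for 2.5 minutes each. Release slowly, lift out with heatproof gloves, and cool under a weight overnight.

Split a trimmed strip and look for torn fibre. If it parts cleanly, check for a flipped sheet before trying more solution.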